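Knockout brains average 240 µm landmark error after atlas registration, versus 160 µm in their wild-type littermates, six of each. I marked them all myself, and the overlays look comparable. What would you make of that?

I'd suspect a real anatomical difference that registration to a wild-type atlas hasn't absorbed, since outlines can fit while internal structures stay displaced. First plot all twelve animals to check that one or two aren't driving the gap, then work through these:

1. Map error vectors by landmark. Consistent local shifts suggest anatomy, so measure ventricles and nearby structures before registration.

2. Re-mark a few brains per group blind to genotype. Poorer repeatability or a shrinking gap implicates the marking.

3. Check whether error follows processing batch, which could mean unequal shrinkage.

If it's anatomy, try a template built from both genotypes, or outline key regions by hand. Settle this before comparing regional counts, because unequal registration error can mimic a phenotype.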